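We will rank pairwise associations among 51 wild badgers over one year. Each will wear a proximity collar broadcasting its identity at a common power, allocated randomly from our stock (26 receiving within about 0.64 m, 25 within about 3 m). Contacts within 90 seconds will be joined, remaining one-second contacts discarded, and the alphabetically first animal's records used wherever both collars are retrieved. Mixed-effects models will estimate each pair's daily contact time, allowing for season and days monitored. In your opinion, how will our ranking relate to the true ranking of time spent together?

Your ranking will be substantially distorted, because it will reflect collar range as well as time spent together. Constant companions should still outrank badgers that rarely meet, but the order among associating pairs will be unreliable.

A 3 m receiver covers roughly 22 times the area of a 0.64 m receiver. Contact time will not scale exactly with that, since both detect animals sleeping in a huddle, but a pair foraging 2 m apart could log hours on one and almost nothing on the other. Your alphabetical rule puts about half the pairs on each scale, so those whose first member wears a long-range collar will move up the list.

Random allocation does not remove this error from any particular pair, and a year of recording only repeats it. Joining contacts, dropping one-second records and adjusting for season cannot recover undetected encounters.

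Set all collars to one measured range before deployment. Failing that, keep both animals' records, include receiver type in the model, and use mixed pairs to estimate an approximate correction, or rank within each receiver type.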